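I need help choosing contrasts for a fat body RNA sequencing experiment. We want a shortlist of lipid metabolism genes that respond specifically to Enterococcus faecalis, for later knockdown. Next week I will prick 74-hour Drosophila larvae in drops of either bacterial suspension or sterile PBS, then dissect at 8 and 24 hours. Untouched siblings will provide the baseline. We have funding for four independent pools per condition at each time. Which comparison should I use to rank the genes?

Rank genes by septic versus sterile injury at each time, but change the wounding step before you collect anything. Larvae pricked in aqueous drops regularly push gut and fat body out through the hole. You would be sequencing the very tissue that this damages, and no contrast can reliably remove that damage afterward.

Make the punctures under mineral oil. Coat the infection group first by dipping rinsed larvae briefly in E. faecalis at an OD600 of 10 in PBS. Put the sterile injury and baseline groups directly into clean oil. After wounding, give all three groups ten minutes in oil on ice, then return them to food. Reject animals with protruding tissue, and dissect wounded larvae only if they show a melanized clot. The gain from oil has not been quantified, so set your starting numbers from a pilot of extrusion and next-day survival.

Verify infection by bacterial 16S rRNA relative to a host transcript, against uninfected larvae. Also examine sterile injury versus baseline, because wounding alone can move lipid transcripts much as infection does.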